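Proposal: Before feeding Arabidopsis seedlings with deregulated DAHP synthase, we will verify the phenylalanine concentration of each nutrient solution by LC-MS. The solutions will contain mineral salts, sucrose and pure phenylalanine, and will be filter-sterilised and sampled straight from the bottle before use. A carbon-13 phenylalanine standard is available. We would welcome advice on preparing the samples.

Review: Salts and sugar could suppress ionisation, but the labelled standard will correct for that.

The mention of these seedlings made me ask whether sample handling could manufacture the analyte. That requires a fragile relative of it in the tube. Such plants accumulate arogenate, which becomes phenylalanine during unbuffered extraction and inflates the reading. Your samples, however, are mixed from known ingredients and taken before they meet a seedling. They contain no arogenate to convert.

Ordinary preparation is therefore right. Add a fixed amount of labelled standard to each aliquot, dilute into the calibration range with your usual injection solvent, and run your normal gradient. Read the concentration from the ratio of unlabelled to labelled peak areas.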